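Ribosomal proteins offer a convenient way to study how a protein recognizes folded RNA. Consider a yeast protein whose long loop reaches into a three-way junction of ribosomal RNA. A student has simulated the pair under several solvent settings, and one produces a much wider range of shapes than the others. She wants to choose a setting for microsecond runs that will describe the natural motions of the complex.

Extra motion counts as sampling only after damage has been excluded. With ff19SB/OL3, polarizable O3P water can disorder proteins within hundreds of nanoseconds, beginning at loops, termini and metal sites. Plot protein and RNA RMSD separately, and view the residues that dominate the motion. For production, choose fixed-charge water, running ff19SB/OL3 in OPC alongside ff14SB/OL3 in SPC/E. Follow interface and junction contacts from start to finish, because OPC can disrupt them even after 500 uneventful nanoseconds. These cautions rest on few systems, which makes the paired runs the practical test.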